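A red reporter placed inside a fly gene can stay dark in certain neurons, although they receive both its activator and the recombinase that should switch it on. Possibly those cells silence it along with the host gene. Counting red cells could then undercount recombination.

I also read that compounds can kill kidney cells in perfused chips without raising the injury marker KIM-1 in the outflow. The marker must be made and then shed, and some compounds possibly reduce shedding. Both signals need something beyond the event being counted.

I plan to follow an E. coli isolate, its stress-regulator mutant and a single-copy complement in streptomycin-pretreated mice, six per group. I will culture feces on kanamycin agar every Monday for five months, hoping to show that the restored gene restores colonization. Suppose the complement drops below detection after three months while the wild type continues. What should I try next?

My measurement is taken at the exit, while my claim concerns the interior. When a signal has its own conditions to meet, silence can mean merely that those went unmet. My pellets are the chip's outflow, and residence is the recombination I cannot see. I could underrate the rescue and spend months rebuilding a sound construct. The resemblance is only logical, since nobody knows why these bacteria go undetected.

So I should look inside the same mice first. Strains can survive there through 7 to 12 weeks of negative feces, and a vanished complement can equal the wild type internally, though the evidence is narrow. I will keep all animals to the common endpoint, take final pellets, and plate weighed contents of the proximal small intestine, ileum, cecum and colon separately. After confirming colony identity wherever pellet and gut disagree, I will assess rescue separately for shedding duration, load and location.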